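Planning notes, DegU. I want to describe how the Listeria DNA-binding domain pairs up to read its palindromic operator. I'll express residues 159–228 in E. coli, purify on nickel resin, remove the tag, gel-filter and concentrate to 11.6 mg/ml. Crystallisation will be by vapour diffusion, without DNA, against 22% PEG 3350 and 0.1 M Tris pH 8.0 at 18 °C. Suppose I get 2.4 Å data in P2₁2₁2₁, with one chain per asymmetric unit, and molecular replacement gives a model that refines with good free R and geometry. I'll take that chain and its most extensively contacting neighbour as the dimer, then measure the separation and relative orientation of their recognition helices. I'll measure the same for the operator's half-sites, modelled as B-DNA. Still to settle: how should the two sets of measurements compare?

A palindromic operator has a twofold axis relating its half-sites, so the dimer that reads it should have a matching twofold axis, with each subunit presenting the same surface to the other. In a crystal, that axis can either relate two chains within the asymmetric unit or coincide with a crystallographic twofold rotation.

Neither is available here. With one chain per asymmetric unit, every neighbour is generated by crystal symmetry, and P2₁2₁2₁ contains only lattice translations and twofold screw axes. A screw operation turns the chain by 180° and also moves it half a cell edge along the axis. Repeating it reaches a third molecule one cell further on, instead of returning to the first. The largest contact is therefore a link in an endless row of molecules, however convincing its buried area looks. Good free R and geometry support the model of the chain, but cannot make that contact a closed dimer.

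I could still measure the separation of the two recognition helices, and it might even land near the roughly 34 Å between successive major grooves on one face of B-DNA. That would be a coincidence of packing. Equally, a mismatch would be no evidence that the DNA bends or that the dimer rearranges on binding.

The structure will give me the monomer's fold. I can superpose two copies on a DNA-bound dimer of a relative such as NarL or DosR, label the result as a model, and test its interface by mutation. To see the pairing directly, I need another crystal form containing a twofold dimer, preferably grown with the operator duplex.

The two sets of measurements should not be expected to agree, and I should drop the comparison, because this crystal does not contain the symmetric dimer I want to describe.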